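After six days in serum-free culture, a rat's insulin-producing cells are still almost all alive. Yet a steroid that would have made them divide on day three can now do nothing. Nobody knows why, and a late start makes an active compound look useless.

Yeast offers a similar surprise. Its ADH2 gene switch is strong in cells raised on ethanol, but weak in minimal-medium cultures that reach ethanol by exhausting their sugar, possibly because protein synthesis is then limited. In both cases, the route to the test shapes the answer.

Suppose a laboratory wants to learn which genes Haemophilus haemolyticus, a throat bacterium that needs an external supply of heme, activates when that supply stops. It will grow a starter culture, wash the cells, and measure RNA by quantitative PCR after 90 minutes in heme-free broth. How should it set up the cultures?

Only the final stage is specified, and living things carry earlier shortages forward. The starter is the equivalent of those six days, or the yeast's previous meal. A meagre one might produce noise that hides responding genes.

In sensitive strains of the related H. influenzae, RNA can be unusably erratic when live counts peak, although the subsequent decline is slight. That is grounds for a check here. Compare starters containing 0.1 and 2 μg/ml heme, the latter a starting point for those sensitive strains. Count survivors half-hourly to 150 minutes, distrusting samples that precede any repeatable drop. Choose the leanest starter giving sustained survival, consistent RNA and a clear response.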